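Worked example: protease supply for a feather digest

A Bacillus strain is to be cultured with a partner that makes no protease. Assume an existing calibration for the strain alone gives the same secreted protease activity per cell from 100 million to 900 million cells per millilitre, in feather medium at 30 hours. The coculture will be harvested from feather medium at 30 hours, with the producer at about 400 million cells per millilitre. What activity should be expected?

Carrying a per-cell value to a new density fails when activity is not proportional to count. That happens with amylase in Bacillus and Paenibacillus consortia, where unweighted monoculture rates give the better prediction.

In this example, proportionality is established over a range that includes the coculture density, and both medium and harvest time match the calibration. Ordinary scaling therefore applies: expected activity per millilitre equals activity per cell times producer cells per millilitre. Count the producer at harvest, multiply by the calibrated value, and plan the digest around that figure.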